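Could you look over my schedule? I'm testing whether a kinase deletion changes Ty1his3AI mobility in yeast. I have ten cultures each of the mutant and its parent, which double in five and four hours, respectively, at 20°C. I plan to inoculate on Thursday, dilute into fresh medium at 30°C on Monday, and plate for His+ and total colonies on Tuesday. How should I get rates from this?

Move the harvest earlier and drop Monday's dilution. By Monday your cultures will probably be leaving exponential growth or already stationary, when apparent rates can be something like sixfold lower. Regrowth then erodes the His+ fraction further with each doubling. Your strains could suffer these losses unequally, creating a false kinase effect.

Start from 30°C precultures at 5,000 cells/mL and aim for 10⁷ at 20°C, after checking that both strains are still exponential there. That is log2(2,000), or about eleven doublings, so allow 44 hours for the parent and 55 for the mutant, plus lag. Let density decide the actual moment, then spread directly on histidine-free and rich plates. Use bigger cultures if you need more colonies.

Correct the counts for dilution and run your fluctuation estimator, but call its outputs apparent rates, because it assumes His+ cells grow as well as the rest. Include the phase and the doublings calculated from viable counts. I can't predict the bias in your background, so confirm any difference at a second harvest density.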